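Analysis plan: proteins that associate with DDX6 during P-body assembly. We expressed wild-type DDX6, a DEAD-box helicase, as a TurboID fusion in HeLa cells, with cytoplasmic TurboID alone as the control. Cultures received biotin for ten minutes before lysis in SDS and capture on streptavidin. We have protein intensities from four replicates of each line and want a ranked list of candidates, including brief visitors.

Brief partners can be lost when they must stay bound to a helicase that keeps turning over ATP in a native lysate. That setting calls for comparing EDTA lysis with magnesium and nucleotide conditions. Here, neighbors were covalently biotinylated in living cells, so their recovery does not depend on remaining bound to DDX6. We will therefore follow the standard analysis. We will log-transform and normalize intensities, test enrichment over the control with moderated t-tests, and rank proteins passing a 5% false discovery rate. Hits will be reported as neighbors, since labeling does not establish binding.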